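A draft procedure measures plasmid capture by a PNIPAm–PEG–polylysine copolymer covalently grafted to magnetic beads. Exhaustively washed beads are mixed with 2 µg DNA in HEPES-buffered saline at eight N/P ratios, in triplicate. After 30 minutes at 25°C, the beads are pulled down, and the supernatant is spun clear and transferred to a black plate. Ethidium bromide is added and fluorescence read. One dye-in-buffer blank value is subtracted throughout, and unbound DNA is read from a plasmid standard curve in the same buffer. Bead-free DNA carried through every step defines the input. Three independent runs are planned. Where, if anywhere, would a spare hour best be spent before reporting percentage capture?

Two micrograms of DNA is about 6 nmol of phosphate, so an N/P ratio of 1 requires about 6 nmol of amine, and a ratio of 10 about 60. In an assumed volume of 0.2 to 1 mL, the input is 2 to 10 µg/mL, comfortably measurable with ethidium. The last percent or so may disappear into the blank, but that hardly changes a capture curve running from zero to nearly complete.

The main way such an assay misleads is that polylysine condenses DNA and excludes the dye, making DNA that remains in solution look absent. Here the polymer is covalently attached, exhaustively washed and removed before ethidium arrives. Even if a thousandth came loose at a ratio of 10, that would supply 0.06 nmol of charge, enough to neutralise about one percent of the input, while competing with a thousandfold excess on the beads. Substantial shedding during half an hour in mild buffer is implausible.

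Stray beads could scatter or absorb light increasingly across the series, which would undermine a single blank. Magnetic separation followed by a clearing spin removes that source, leaving essentially DNA in the same buffer as the standards. Free plasmid will not pellet in an ordinary clearing spin. The fluorescence of unbound dye does fall as DNA takes it up, but the same happens in the standards, so the curve already accounts for it, along with the effects of salt on binding.

Losses to tubes and transfers are covered by the bead-free input, which goes through every step. As for the thermoresponsive block, 25°C is about seven degrees below the usual PNIPAm transition, and hydrophilic partners generally do not bring it closer, so a degree of drift should matter little. Bare beads would help attribute binding to a particular component, but the percentage captured by the finished material does not depend on that attribution. Triplicates and three independent runs cover pipetting and daily variation.

Nothing here needs the spare hour. Run the procedure as drafted and report percentage capture.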